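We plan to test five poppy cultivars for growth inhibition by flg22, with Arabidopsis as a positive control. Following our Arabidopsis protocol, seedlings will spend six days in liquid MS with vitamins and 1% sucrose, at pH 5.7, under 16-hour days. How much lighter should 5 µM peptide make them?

You are judging newcomers under conditions chosen for another organism. Any that respond best elsewhere will be underrated. Similarly, a bacterial mutant can seem to have lost indole's protection against an antibiotic when it merely needs a different dose from the wild type.

Your borrowed condition is sugar. Arabidopsis responds despite it, but limited evidence shows that poppy's inhibition can vanish in this medium, possibly because sugar offsets the cost of defence. Expect little or erratic inhibition, with responsive cultivars looking insensitive beside a perfect control.

Leave sucrose out of the treatment liquid, and expect treated seedlings to be roughly a quarter lighter. First cross 0% and 1% sucrose with water and flg22, weighing at least eight seedlings per treatment, and repeat independently. Don't attribute a missing response to genotype until you have made that comparison.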